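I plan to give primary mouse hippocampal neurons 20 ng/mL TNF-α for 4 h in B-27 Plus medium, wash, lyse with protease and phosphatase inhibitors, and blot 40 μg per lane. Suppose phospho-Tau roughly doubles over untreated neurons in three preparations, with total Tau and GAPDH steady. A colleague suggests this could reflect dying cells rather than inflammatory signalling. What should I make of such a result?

Tau in this experiment can stay in attached neurons, leak into the medium, leave with detached cells, or be cleaved. The wash discards leaked and detached material, so the blot mainly reports cells that remained intact. Because equal protein is loaded, steady GAPDH and total Tau do not themselves exclude cell loss.

For selective loss to double the phospho-Tau to total Tau ratio, however, roughly half the Tau would have to disappear, all from the unphosphorylated pool. That would require substantial damage, whereas 20 ng/mL TNF-α alone for four hours in supportive, antioxidant-rich medium is unlikely to kill many neurons.

Injured cells that remain attached do enter the lysate. If they were an extra 5% of the population, each would need about twenty times the normal phospho-Tau to double the average. That is implausible, particularly as dying neurons often dephosphorylate and cleave Tau. Cleavage would also tend to produce smaller bands on the total Tau blot.

After lysis, the inhibitors limit phosphate loss and proteolysis. Any Tau left in an insoluble pellet should be minor after so brief a treatment of wild-type neurons, and a large transfer there would lower the total signal.

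The result is therefore best read as TNF-α signalling increasing Tau phosphorylation about twofold at the epitope probed, with cell death an unlikely explanation. LDH release and cleaved caspase-3 in matched wells would answer the colleague directly. The blot does not identify the kinase or phosphatase involved, or show whether accompanying glia relay the signal.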